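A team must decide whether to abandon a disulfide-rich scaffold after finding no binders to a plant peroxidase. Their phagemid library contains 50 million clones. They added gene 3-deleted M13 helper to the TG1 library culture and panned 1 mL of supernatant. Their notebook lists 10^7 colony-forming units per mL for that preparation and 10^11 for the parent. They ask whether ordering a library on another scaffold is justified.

**1. Does the failed selection rule out the scaffold?**

No. Copies per clone equal titer × volume / library size, which here is 0.2. Most variants never met the target. Superinfecting an F-positive library can give very low yields even when the parent packages well, perhaps because phagemids carrying harmful variants enter other producers through pili.

**2. What should they do before deciding?**

They should purify plasmids from the original library grown without helper, then electroporate them into F-negative DH5alpha already containing the helper genome. About 150 million transformants would preserve 95% of evenly represented clones. After recovery and overnight growth at 32°C with both antibiotics, they should titer on TG1 and pan again. At 10^10 units per mL, 5 mL supplies 1,000 copies per clone. Each round's output goes into TG1 for plasmid purification, then back into the F-negative producers.

**3. When would another failure count against the library?**

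It would count once titer, sequencing and separate assays confirm adequate input, diversity, folding and display. These checks matter because the remedy has limited supporting evidence and reinfection remains unproven.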